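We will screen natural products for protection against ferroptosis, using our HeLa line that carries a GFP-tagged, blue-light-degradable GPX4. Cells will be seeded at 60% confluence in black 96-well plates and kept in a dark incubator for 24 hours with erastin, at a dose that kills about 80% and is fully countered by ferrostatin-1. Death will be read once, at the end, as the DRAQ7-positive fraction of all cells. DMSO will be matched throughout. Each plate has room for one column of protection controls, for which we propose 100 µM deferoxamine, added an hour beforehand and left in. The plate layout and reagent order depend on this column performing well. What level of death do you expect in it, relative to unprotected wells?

Your erastin dose kills about 80% of the cells, and ferrostatin-1 prevents that completely. This points to death by lipid peroxidation, with little other toxicity. Deferoxamine removes the available iron that drives that chemistry, so the natural expectation is strong protection.

Were the column to come out badly anyway, my first suspect would be deferoxamine itself. Cells need iron to make DNA, and 25 hours at 100 µM will probably slow or arrest HeLa growth. Prolonged iron starvation can also cause apoptosis, which DRAQ7 would eventually register just as it registers ferroptosis.

The timing and readout make that less worrying. Over one day, I would expect mainly arrest, with substantial membrane failure more likely after two or three. You are also measuring the dead fraction of all cells, so a well with fewer cells that remain intact will still look protected. Seeding at 60% confluence avoids the added vulnerability of a very sparse culture.

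Could the chelator arrive too late? It enters cells slowly, largely by endocytosis, but erastin needs hours to deplete glutathione. An hour's head start followed by continuous exposure should suffice, and 100 µM comfortably exceeds the iron in ordinary serum-containing medium.

The engineered GPX4 also gives little cause for concern. Its degradation requires blue light, and the plates stay dark until a single final reading, leaving too little time for illumination to cause new deaths. Any effect of the tag on baseline sensitivity is already included in your erastin dose. Neither GFP nor the iron complex of deferoxamine should interfere appreciably with a far-red dye, and the solvent is matched.

I expect roughly 10 to 20% death in the deferoxamine column against about 80% in unprotected wells, or around one eighth to one quarter as much. It may sit slightly above the ferrostatin-1 level because of mild iron starvation. Keep the layout and order the reagent, making the solution fresh because it deteriorates on storage. The exact percentages are estimates, but I am quite confident that the protection will be large enough for this column to serve as your control.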